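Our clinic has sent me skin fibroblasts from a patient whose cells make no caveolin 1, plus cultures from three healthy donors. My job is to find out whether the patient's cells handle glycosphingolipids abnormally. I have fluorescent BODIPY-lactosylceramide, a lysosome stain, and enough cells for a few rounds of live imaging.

A hasty 15-minute uptake could wrongly label these cells normal, since caveolae contribute little early on. Missorting takes prolonged excess to show. My real test is 5 µM probe on albumin, present for 3 hours at 37 °C, then a 1-hour probe-free chase before I compare the share of fluorescence in lysosomes. Brief labeling stays as a control where patient and donors should agree. These conditions come from mouse cells, and findings vary between labs, so I will verify them here by changing dose and duration separately.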